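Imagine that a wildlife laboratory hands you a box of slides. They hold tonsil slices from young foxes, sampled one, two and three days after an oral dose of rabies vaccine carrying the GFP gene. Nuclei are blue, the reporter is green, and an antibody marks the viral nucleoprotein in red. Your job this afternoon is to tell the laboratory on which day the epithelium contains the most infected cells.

You will be tempted to count green, and on day one that works, because green and red coincide. By day two, however, nucleoprotein is piling up, and some brilliantly red cells have no detectable green. Insist on green and you may place the peak too early.

So search in red. Count each nucleated cell with cytoplasmic red above your negative controls, and divide by the whole volume you searched. Afterward, write down whether each cell is also green. How many will not be? The evidence is only descriptive, so tally that share for every day.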